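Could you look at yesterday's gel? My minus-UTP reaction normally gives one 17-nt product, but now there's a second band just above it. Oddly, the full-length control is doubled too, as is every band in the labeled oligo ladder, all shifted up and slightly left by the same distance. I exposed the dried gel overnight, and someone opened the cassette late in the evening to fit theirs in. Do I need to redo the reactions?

No, your reactions are almost certainly fine. The gel or screen shifted when the cassette was opened, so you have two exposures of the same gel slightly out of register. The ladder gives it away, because nothing in a transcription reaction could double those bands or move everything sideways by the same distance.

Just expose the dried gel again. Erase the screen fully first (or use fresh film), tape the gel down by its corners, and put a note on the cassette saying when it can be opened. Another overnight exposure will do, since phosphorus-32 loses only about 5% a day. Quantify from the new image, as the first splits each band's signal between two positions and may overlap neighboring bands.

You should get your single 17-nt product back. The reaction would only need another look if that lane still showed a doublet beside a clean, single ladder.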